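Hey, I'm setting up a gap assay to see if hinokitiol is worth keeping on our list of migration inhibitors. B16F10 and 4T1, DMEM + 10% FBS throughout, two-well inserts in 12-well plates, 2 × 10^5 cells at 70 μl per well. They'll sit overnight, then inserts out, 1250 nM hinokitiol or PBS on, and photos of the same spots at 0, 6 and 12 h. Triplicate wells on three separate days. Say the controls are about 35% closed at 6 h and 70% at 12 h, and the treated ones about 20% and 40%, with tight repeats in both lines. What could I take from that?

Let's turn the percentages into rates. Controls close 35 points in each six-hour interval and treated cells close 20, so we have steady closure at about 57% of the control rate. If our insert leaves the usual 500 μm gap, each edge advances roughly 15 μm per hour in controls and 8 with hinokitiol.

We're in 10% serum, so could the drug simply be stopping division? These lines double in roughly 14 to 20 hours when growing freely, which gives us at most about a quarter to a third more cells by six hours. At this seeding density they'll be confluent and probably slower, and most new cells will arise well behind the edge. For division to explain our result, it would have to drive over 40% of the early advance, and 1.25 μM hinokitiol would have to stop it almost immediately and completely. That's unlikely. We'd also expect a growth effect to build with time, whereas the proportional slowdown is already fully present at six hours. Division may contribute a little, but the short window keeps it secondary.

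Could the cells be dying instead? Toxicity large enough to nearly halve closure would usually show up as rounding, detachment or a stalling front. Our treated fronts keep their pace through the second interval, and we can check morphology in the same photos.

We can take this as hinokitiol slowing collective gap closure by about 43% in both lines, most likely through reduced migration. It doesn't give us a mechanism, but it earns hinokitiol its place on the list.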